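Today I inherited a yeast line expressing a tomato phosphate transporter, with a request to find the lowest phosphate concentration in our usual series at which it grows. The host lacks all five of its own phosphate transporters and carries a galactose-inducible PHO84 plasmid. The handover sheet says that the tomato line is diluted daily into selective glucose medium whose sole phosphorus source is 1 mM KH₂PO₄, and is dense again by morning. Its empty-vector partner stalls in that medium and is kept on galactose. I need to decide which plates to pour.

My first question is whether this line can feed itself on inorganic phosphate (Pi). With this host, a feeble transporter can give blank plates because it cannot deliver enough phosphorus for visible growth. In that situation I would sustain the cells with 1 mM glycerol-3-phosphate and compare supplemented and unsupplemented plates before judging the protein.

The handover sheet answers the question. Stored phosphorus could not support regrowth day after day, glucose represses the rescue gene, and the empty vector stalls under the same conditions. The tomato construct is meeting the full demand. An ordinary Pi-only series will do, and it measures exactly what I was asked about.

I will make phosphate-free yeast nitrogen base with ammonium sulfate, the right dropout mix, 2% glucose and 1.5% agarose, adjusted to pH 5.8. The plates will get 0, 0.1, 1 or 10 mM KH₂PO₄, with KCl to keep potassium constant. Each will carry the tomato line, its empty-vector partner, the mutant with a known transporter and the wild type with empty vector.

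I will grow the cultures to an OD₆₀₀ of 1 in their maintenance media and wash them thoroughly, taking care that no galactose comes along. After four hours in glucose medium without phosphorus, I will set them to an OD₆₀₀ of 0.5, make tenfold dilutions and spot 5 µL of each. The plates will stay at 28°C for up to six days, and I will repeat the series from independent cultures.

Leftover Pho84 or phosphorus reserves may produce a haze in the densest spots, so I will judge growth against both the empty vector and the zero plate. My answer will be the lowest tested concentration with a clear, repeatable advantage. That is a growth limit in yeast under these conditions. If anyone wants an affinity constant, I will need to measure radiolabeled Pi uptake.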